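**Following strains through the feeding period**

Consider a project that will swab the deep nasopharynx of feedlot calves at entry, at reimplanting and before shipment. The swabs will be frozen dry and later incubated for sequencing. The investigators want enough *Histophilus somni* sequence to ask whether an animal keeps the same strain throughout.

Harvest at 14 h, after stirring each swab at 35°C in 14 mL aerated brain heart infusion with 1% glucose. Even without added CO₂, *H. somni* enriches from at least some culture-positive swabs. Its DNA peaks about four hours after total 16S plateaus, so stopping at that plateau typically forfeits two-thirds or more of the coverage.

Storage length might alter this timing. Follow three or four known positives, old and recent, and one negative by species-specific qPCR at baseline and every two hours from 8 to 16 h. If the individual positive curves agree, adopt 14 h for all visits.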